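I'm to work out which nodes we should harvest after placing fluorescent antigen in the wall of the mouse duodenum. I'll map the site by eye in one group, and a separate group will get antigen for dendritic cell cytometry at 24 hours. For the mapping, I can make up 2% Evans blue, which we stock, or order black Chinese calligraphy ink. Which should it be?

Interference with the fluorescence is the first thing anyone will mention, but the cytometry mice will never receive either tracer.

What matters more is that I'm attributing everything that changes colour to a single point of origin. That only holds while the label stays near that point. Once it spreads, I'm looking at the drainage of a whole region without knowing its borders.

Evans blue at 2% does spread, along the gut and through the lymphatics and nodes, and so does Chicago blue. I would probably list nodes that have nothing to do with my site. If we then pooled them, dendritic cells from uninvolved nodes would dilute our labelled ones, by as much as roughly fourfold.

So I'll order the calligraphy ink, which in this tissue holds its position and gets to the node in seconds. I'll write "AMI, no substitutes" on the form. I could never have guessed it from the bottles, but India ink and graphite just sit in the wall with no visible drainage, and the cause is still open.

I'll check the new bottle, undiluted, in the ileum, where I want a tight deposit and a black vessel and node within sixty seconds. For the duodenum, I'll have the nodes exposed and the camera on, lay a 29G needle flat with its bevel up, and put 10 µl under the serosa. I'll photograph at one minute, expecting the most proximal node, and we'll keep each node in its own tube for cytometry.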